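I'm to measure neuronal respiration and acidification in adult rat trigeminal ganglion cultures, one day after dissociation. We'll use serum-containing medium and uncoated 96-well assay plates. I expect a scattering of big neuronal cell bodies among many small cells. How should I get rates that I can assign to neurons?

The instrument adds up cells of very unequal size. Whenever that happens, the commonest type needn't be the main source of signal, since one big cell may do the work of many small ones. Going by numbers, I could overrate the glia and sacrifice large neurons in a needless purification.

In overnight rat dorsal root ganglion cultures, just 10% neurons can dominate both oxygen use and acidification, probably owing to their bulk. I can only suspect that trigeminal cultures do likewise.

So I'll test the mixture first. Shortly after plating, I'll wash sister wells repeatedly, which should dislodge neurons and leave the stickier cells. NeuN and DAPI staining will tell me whether it did. Next day I'll run washed and mixed wells together, scaling both washed rates to the mixed wells' non-neuronal count. If those contributions are too small to explain the effects we're after, I'll skip purification.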